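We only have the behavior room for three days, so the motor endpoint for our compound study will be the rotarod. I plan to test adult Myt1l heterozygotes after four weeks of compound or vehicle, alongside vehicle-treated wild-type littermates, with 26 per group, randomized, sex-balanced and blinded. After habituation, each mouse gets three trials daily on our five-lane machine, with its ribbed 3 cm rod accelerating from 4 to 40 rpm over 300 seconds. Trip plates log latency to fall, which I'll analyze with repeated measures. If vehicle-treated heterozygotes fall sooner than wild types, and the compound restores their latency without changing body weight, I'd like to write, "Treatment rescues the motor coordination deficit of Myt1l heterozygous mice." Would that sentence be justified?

Your design deals with the usual concerns about bias, sex and litter, and unchanged weight would rule out the compound helping simply by making mice lighter. The schedule also fits: 78 mice on five lanes means 16 runs per round, or 48 daily, which takes about six hours at seven or eight minutes each.

What remains is whether falling marks the moment coordination fails. A 3 cm rod has a circumference of about 9.4 cm, so its surface moves at only about 6 cm per second at 40 rpm. The outward acceleration at that surface is roughly 0.26 m/s², under 3% of gravity. Even at top speed, then, the rod cannot fling off a mouse that holds on. It is also narrow enough for an adult to hug, and the ribs give the claws purchase. A mouse that can no longer keep stepping can cling and ride around while the trip plate's timer keeps running.

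That extra time could matter. At 20 rpm, five passive turns add 15 seconds and ten add about 30, which could be much of a group difference. If heterozygotes grip less well or let go more readily, they could fall sooner with normal coordination. Likewise, a compound that increases grip or the tendency to cling could restore latency without improving stepping. I don't know how often your mice will do this, but the trip plates won't tell you, and neither blinding nor a large sample removes a difference in clinging between groups.

You can separate these possibilities within the same three days. A camera covering all five lanes adds almost no room time, and the scoring can be done afterward. If passive rotations prove rare, you will have shown that the fall times were not inflated by them. If they are common, you will still have a measure of how long each mouse kept walking.

So the sentence would not be justified by trip-plate latencies alone. Keep the design, but film every trial and prespecify the primary endpoint as time to the first full passive rotation or fall, whichever comes first, scored blind. If both the deficit and its reversal hold on that measure, write, "Treatment rescues the motor coordination deficit of Myt1l heterozygous mice on the accelerating rotarod."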